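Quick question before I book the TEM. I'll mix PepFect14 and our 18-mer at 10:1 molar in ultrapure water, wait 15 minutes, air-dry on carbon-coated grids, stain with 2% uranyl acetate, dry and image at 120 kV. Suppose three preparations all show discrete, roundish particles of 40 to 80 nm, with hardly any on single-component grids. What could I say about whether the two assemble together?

Let me think about what else could make round particles. Drying concentrates everything on the grid, uranyl acetate can leave deposits, and PepFect14 has a stearyl tail, so it can associate with itself. But your single-component grids go through the same drying and staining. At matching concentrations, stain deposits or peptide aggregates should turn up there too, and you would be seeing hardly any. There are also no buffer salts to crystallise.

Could the two just be pushed together as the drop dries? I would expect that to give films or irregular clumps that vary between grids, whereas you would have discrete particles of similar size three times. The chemistry fits as well. Ten peptides carry roughly 50 positive charges against about 17 negative ones on an ordinary 18-mer, so they should associate readily in water within 15 minutes.

So yes, you could say that PepFect14 and your oligo assemble together into discrete, roughly spherical nanoparticles, measuring 40 to 80 nm when dried and stained. Go ahead and book it.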